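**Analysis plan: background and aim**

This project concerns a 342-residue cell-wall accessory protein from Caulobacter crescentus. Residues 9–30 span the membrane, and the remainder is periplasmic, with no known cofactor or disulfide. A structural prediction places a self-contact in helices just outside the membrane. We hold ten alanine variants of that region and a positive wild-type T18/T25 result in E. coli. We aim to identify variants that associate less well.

The customary first choice would be to compare full-length fusions, since they preserve topology. However, these can remain strongly positive for every variant, including defective ones. Our primary comparison will therefore use the periplasmic region deliberately expressed in the cytoplasm.

**Constructs.** Residues 29–342, retaining the membrane-proximal helices, will receive N-terminal T18 or T25 and no signal peptide. Both plasmids will carry each substitution. Full-length pairs will serve as secondary comparisons.

**Readout.** Transformants will be spotted on 40 µg/mL X-gal with 100 µM IPTG and grown overnight at 30°C. Scoring requires a strong wild-type signal over empty vectors. Otherwise, we will switch to full-length crosslinking.

**Decision rule.** A variant will count as weakened if its isolated domain is reproducibly paler while accumulating normally on immunoblots. A blue full-length counterpart will not reverse that call.

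**Validation.** Because this strategy has only narrow, qualitative support, affected and unaffected representatives will undergo cysteine crosslinking as full-length proteins in cells. Function will be measured independently, as weaker association can accompany either activation or inactivation.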